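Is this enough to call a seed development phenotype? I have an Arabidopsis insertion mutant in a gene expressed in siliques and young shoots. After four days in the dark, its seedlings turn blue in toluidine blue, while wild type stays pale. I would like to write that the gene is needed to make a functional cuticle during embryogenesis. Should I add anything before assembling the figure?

Best answer: You need to stain the embryos themselves. A mutant can have leaky seedlings even though its embryos exclude dye normally, possibly because rapid growth after germination strains a weak cuticle.

Take embryos that fill the seed but have not dried. This choice matters most, since wild type only starts excluding dye around mid torpedo, and earlier sampling hides differences. Stain a wild-type age series to find the right day. Then tag opening flowers, harvest both genotypes together, and check that their stages match. Add a known leaky-embryo mutant if you can.

Dissect with fine forceps, reject injured embryos, and put the rest in small baskets. Dip for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then rinse five times in plenty of tap water. Photograph alongside undyed controls, and record how many stain and how extensively. Score plenty, as only about half may show a real defect.

If mutant embryos leak while wild type stays pale, your claim has support, at least for this dye. If both stay pale, report a barrier that probably fails later.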